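**Negative controls and incomplete readouts**

A drop of concentrated bacteriophage leaves a cloudy patch on a bacterial lawn, but dilutions give no plaques, the holes that mark infection. The phage may nevertheless be reproducing, since a plaque also requires successive infections to travel through agar.

Similarly, a protein preparation can test negative for endotoxin and still stimulate immune cells. Bacterial lipoproteins are probably responsible, and they do not engage the receptor that the test uses. Both assays overlook activity that fails an added requirement.

**Worked case**

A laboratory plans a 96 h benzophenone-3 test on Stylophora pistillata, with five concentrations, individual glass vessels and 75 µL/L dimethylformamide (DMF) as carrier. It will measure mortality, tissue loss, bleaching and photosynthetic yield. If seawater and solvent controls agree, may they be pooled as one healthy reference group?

Agreement here resembles the missing plaque or silent receptor, with injury as the added requirement. Stressed but uninjured fragments could be merged with untreated ones and labelled healthy.

In Montipora digitata, DMF can induce ejection of digestive filaments below the customary 100 µL/L, without significantly changing these four endpoints at 1,500 µL/L. The cause is unknown, and Stylophora needs its own check.

Preferably, eliminate the solvent group by diluting a saturated seawater stock, stirred for 48 h and settled for one. Otherwise, hold DMF at about 6 µL/L or less across treatments, and score ejection under a stereomicroscope. If it is commoner in solvent controls, keep the groups separate and report possible confounding.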